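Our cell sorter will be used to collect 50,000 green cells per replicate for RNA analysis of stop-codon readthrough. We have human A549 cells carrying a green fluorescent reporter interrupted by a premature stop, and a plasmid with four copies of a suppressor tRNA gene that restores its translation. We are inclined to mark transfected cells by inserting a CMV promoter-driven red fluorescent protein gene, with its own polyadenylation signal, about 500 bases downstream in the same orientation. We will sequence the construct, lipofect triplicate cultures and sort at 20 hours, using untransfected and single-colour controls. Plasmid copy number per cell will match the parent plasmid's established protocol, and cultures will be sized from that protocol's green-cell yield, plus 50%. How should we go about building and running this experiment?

Adding a red cassette will enlarge the plasmid by roughly 1.5 kilobases, so matching copy number means using somewhat more DNA and lipid. That may cost a little delivery, but your 50% surplus tolerates a one-third fall in yield, which should cover it. Colour separation is also manageable. Your single-colour controls reveal spillover, and a fast-maturing red protein driven by CMV should be visible by 20 hours.

The larger assumption is that each new plasmid will make as much suppressor tRNA as the parent. Direct transcription into the tRNA genes seems a limited threat, since CMV points away from them and has a polyadenylation signal downstream, although some polymerases could continue around the circle.

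Orientation does not protect against proximity, however. The tRNA genes are transcribed by RNA polymerase III, whose output is sensitive to neighbouring polymerase II activity and local chromatin. Five hundred bases is only two or three nucleosomes' worth of DNA, and you would be placing a very strong enhancer and promoter that close to the array, with the accompanying protein binding and supercoiling. All four copies could be affected together, even with a perfect sequence and matched copy number.

Suppressor tRNA competes with release factors at the premature stop, so less tRNA means less green protein and fewer cells crossing your gate. If the green fraction halved, cultures sized for 75,000 cells would give about 37,500, despite plenty of red cells. Those collected could also be biased towards unusually high plasmid loads, which matters for RNA analysis.

I would leave the tRNA plasmid unchanged at its established dose and supply the red marker on a separate plasmid, at about a tenth of the DNA. Lipid complexes carry many plasmids, so most red cells should receive both. Run one small pilot and size the triplicates from its green yield at 20 hours. Interference is a plausible risk rather than a certainty, but avoiding it also saves you the cloning.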